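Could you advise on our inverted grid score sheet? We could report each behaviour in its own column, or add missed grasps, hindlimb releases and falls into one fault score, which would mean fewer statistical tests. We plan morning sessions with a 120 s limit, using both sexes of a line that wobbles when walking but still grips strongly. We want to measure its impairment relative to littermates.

Adding items together assumes that they all point the same way, and one of yours could reflect either a mistake or freedom of movement. Surrendering a hold is probably something that only a secure performer can afford. When such acts are summed with real mistakes, skill gets charged as failure.

Your wobbly mice have the strength to keep their hindpaws anchored, whereas their littermates will tend to roam and sometimes dangle. The littermates' releases could cancel the mutants' missed grasps, or outnumber them, leaving you with no phenotype or a backwards one.

Use separate columns, because letting go with the hindlimbs while the forelimbs hold can be a mark of better coordination. Score blind, and reserve faults for obvious missed grasps and grip loss that leads directly to a fall. Add columns for the number and total duration of pauses, starting with a 1 s minimum, since ataxic pauses average less than 3 s. Support for these readings is limited, so compare them with beam walking within each genotype. Reconsider releases as failures if they accompany poor crossings or early falls.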